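When does a marker stop speaking for the thing it marks? I have been reading about galectin-8, a protein that gathers on damaged membranes inside macrophages. The calcium chelator BAPTA-AM stops it gathering, probably because it needs a local calcium leak. The membranes look protected although the damage persists.

Then there is hutA, a cholera bacterium gene that switches on when iron is scarce. Mutants lacking efflux pumps raise it in rich medium through an envelope stress response, while other iron-regulated genes stay flat. One signal is erased and the other inflated, but each time the manipulation has its own hold on the reporter.

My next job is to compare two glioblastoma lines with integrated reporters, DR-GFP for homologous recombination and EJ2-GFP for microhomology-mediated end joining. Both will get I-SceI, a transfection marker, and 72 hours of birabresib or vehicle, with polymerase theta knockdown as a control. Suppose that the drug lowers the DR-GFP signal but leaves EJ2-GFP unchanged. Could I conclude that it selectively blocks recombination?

Birabresib stands where the chelator and the pump mutation stood, and GFP is my marker. The bacterial case is the nearer one, since this drug can bring up EJ2-GFP fluorescence with no nuclease present. A real fall in end joining could be filled in, and I would be claiming a selectivity that does not exist. The knockdown cannot expose background caused by the drug. Nor do I have a known regulator to delete, as the microbiologists do. Collisions between transcription and replication might break the reporter, but that is untested.

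Before concluding anything, I need drug and vehicle without I-SceI in both lines, at the same dose for 72 hours. If background rises appreciably, I will report that comparison as confounded and measure both pathways on linearised, non-replicating plasmids. That means two hours of pretreatment, a reading at 24 hours, and intact plasmids under each treatment to correct for expression. A fall in both would argue against selectivity, though it would not prove inhibition at chromosomal breaks.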